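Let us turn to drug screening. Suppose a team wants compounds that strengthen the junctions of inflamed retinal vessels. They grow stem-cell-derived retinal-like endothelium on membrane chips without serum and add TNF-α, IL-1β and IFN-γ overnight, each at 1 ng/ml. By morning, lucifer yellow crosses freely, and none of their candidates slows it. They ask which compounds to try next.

Such readings arise when dye passes between cells or through places where cells used to be. Tightening junctions cannot seal bare membrane. Serum-free, stem-cell-derived brain endothelium can activate near 10 picograms per milliliter of each cytokine, lose its barrier near 25, and shed cells from 50. That knowledge rests on one line, and retinal cells may differ. So run 0, 1, 10, 25, 50 and 100, examine each whole membrane alive under phase contrast, and only then measure dye. Screen again where leak rises and coverage survives.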